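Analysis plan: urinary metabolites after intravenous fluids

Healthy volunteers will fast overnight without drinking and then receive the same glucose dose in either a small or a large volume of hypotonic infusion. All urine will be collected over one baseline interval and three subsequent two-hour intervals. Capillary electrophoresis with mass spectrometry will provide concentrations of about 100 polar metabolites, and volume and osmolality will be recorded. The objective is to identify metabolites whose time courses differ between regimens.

The larger infusion is expected to dilute urine more. Simply dividing every result by osmolality would give any unchanging signal a false fold change equal to baseline osmolality divided by later osmolality. A drop from 900 to 150 mOsm/kg would appear as a sixfold increase. Steps 1 and 3 therefore determine which metabolites may be normalized.

1. We will inspect peak identity and integration in the most dilute specimens, where reported numbers may be noise. Results below the quantification limit will be tabulated for every regimen and interval. Metabolites that become widely unreliable will be excluded or confined to contrasts in which they are measurable, however good their baseline detection.

2. Where few results fall below that limit, the measured values will be retained with a flag. True nondetects will enter models as censored observations, with no constant substituted.

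3. Raw concentration will be plotted against osmolality on logarithmic axes. A slope close to one will support normalization, whereas a narrow range with a slope close to zero will count against it. Slopes will also be examined within regimen and interval, because a real increase during dilution can flatten the overall fit. This screen rests on arithmetic and has no validated threshold, so decisions will take account of confidence intervals and analytical precision.

4. Metabolites independent of dilution will be removed from the normalized dataset, with reasons listed. Those of interest will be analyzed undivided. The two screens together may remove a substantial part of the panel.

5. Remaining concentrations in µmol/L will be divided by osmolality in mOsm/kg, yielding approximately µmol/mOsm. Their logarithms will be modeled by regimen, interval and their interaction, allowing for repeated measures.

6. Any trajectory that parallels reciprocal osmolality will be reviewed again. We will also calculate excretion in µmol as concentration multiplied by volume in liters, compare regimens over matching intervals, and state where excreted amounts do not support a normalized difference.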